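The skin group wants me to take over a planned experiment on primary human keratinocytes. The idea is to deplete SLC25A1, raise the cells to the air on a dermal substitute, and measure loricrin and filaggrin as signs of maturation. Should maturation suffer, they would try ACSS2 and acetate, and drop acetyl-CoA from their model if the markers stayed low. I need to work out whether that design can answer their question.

The stopping rule bothers me most. Primary human airway basal cells need both citrate export and ACLY to become ciliated, yet ACSS2 with acetate worsens their SLC25A1 knockdown phenotype. This happens even though ACSS2 drives total acetyl-CoA up. A failed bypass therefore wouldn't eliminate acetyl-CoA from our model, and a higher total wouldn't demonstrate rescue.

For skin, the effect of the bypass is an open question. I'll begin with what gives partial recovery in airway cultures, which is importing citrate through SLC13A5. I'll transduce the depleted keratinocytes with that transporter, feed half of them citrate, and make sure their internal citrate increases. Then I'll compare loricrin and filaggrin with untreated knockdown and scramble cultures, without demanding full restoration.

If the group still wants acetate, both scramble and knockdown cells must get ACSS2 or empty vector, using the same donors, viral load and acetate. Poorer maturation in scramble cells would mean turning the ACSS2 dose down.

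I'll delete the stopping rule and make SLC13A5 with citrate our lead rescue.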